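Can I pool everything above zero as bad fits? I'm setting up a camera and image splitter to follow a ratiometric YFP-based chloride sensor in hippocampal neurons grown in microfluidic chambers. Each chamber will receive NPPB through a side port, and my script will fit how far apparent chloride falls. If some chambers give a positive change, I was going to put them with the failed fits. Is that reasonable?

**Best answer:** NPPB raises the resting chloride signal in cultured hippocampal neurons, so your script could throw away the drug's actual effect. The increase disappears when bath chloride is low. That observation comes from only a few cells, with pH unmeasured, but you should handle positive changes as potentially real chloride.

Let the fit take either sign. Collect at least 4 minutes in matched vehicle, switch to NPPB alone, and give it 3–4 minutes to settle. Then run the same sequence in chambers containing 8 mM chloride. To make that solution, swap NaCl and KCl for 147.5 mM sodium gluconate and 2.8 mM potassium gluconate, leaving calcium chloride and magnesium chloride at 2 mM each.

An increase that survives the swap calls for pH and optical checks, because NPPB carries protons across membranes and acid also quenches YFP. Expect it largely to vanish, though. When it does, keep the positive chambers in your average and report a probable gain in chloride.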